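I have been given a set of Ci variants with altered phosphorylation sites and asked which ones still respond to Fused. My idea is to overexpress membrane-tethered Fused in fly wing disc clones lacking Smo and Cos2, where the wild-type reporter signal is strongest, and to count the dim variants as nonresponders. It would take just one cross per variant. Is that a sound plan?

It is not enough. Without Cos2, this Fu can stimulate wild-type Ci yet leave responsive variants unchanged or, for unknown reasons, less active. I need each variant's own baseline from cos2 clones without added Fu, and wild type tested in parallel. I also need smo clones expressing activated Fu with Cos2 intact, plus anterior-posterior borders with and without Fu kinase activity. Where both variant and wild type rise above their baselines, I will keep my assay. Where only wild type rises, I will judge the variant with Cos2 present and at the border.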